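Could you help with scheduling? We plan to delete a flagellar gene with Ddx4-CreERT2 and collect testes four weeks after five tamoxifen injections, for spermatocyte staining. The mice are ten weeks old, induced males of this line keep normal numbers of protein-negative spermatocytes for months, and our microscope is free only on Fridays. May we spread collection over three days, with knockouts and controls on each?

Yes. A single distant endpoint does invite the question of whether the effect will have come and gone, since turnover can erase an early change. In the testis, that happens when spermatocytes need the deleted gene. They lose the protein within days and die unreplaced, leaving cells that escaped deletion, so collection has to be early.

That sequence requires the deficient cells to disappear, and yours persist at normal numbers well beyond your endpoint. Keep the four-week wait and use your three days. Balance the genotypes on each day, give the controls tamoxifen too, and confirm depletion in each mouse as usual.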